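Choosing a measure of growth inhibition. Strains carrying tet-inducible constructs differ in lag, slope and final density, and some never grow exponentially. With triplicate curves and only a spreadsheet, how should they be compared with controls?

Use the area under the growth curve over a fixed period. It captures changes in lag, slope and final density without assuming exponential growth.

Start cultures at the same density and subtract the medium blank. For each interval, multiply the mean of the two neighbouring OD readings by the time between them, then add these up. Use one cutoff for everything, around when the control reaches stationary phase, because running much longer lets slow strains catch up.

For each replicate, divide the induced area by the same strain's uninduced area. Percentage inhibition is 100 × (1 − that ratio). Compare this with the empty vector treated identically, whose ratio should be near 1. Anhydrotetracycline added at inoculation can slow even empty-vector cells and hide an insert's effect. If yours slow, try inducing at OD600 0.5, check that the control is now unaffected, and measure areas from induction. Check the uninduced areas too, since a leaky toxic construct can look deceptively unaffected by induction.

Show all three values with their mean. If they are independent cultures, use Welch's t-test on the log ratios against empty vector, correcting for multiple comparisons if there are many strains. Three wells from one culture count as one replicate.

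Keep the curves alongside, as a long lag and late lysis can give similar areas. Time to a threshold OD is better when delay is the question, while maximum growth rate is useful only for strains with a convincing straight stretch on a log plot.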